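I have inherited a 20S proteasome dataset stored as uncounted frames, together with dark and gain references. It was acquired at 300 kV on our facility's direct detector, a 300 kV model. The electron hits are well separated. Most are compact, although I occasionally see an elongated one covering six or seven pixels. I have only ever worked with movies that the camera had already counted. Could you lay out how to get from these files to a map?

The usual first choice is to put one count at the intensity-weighted centroid of each hit, and for your data that is the right choice.

It needs rethinking when a camera of this kind is used at 120–200 kV. Hits of five or more pixels are then more common, and their weak tails, thought to come from backscattering, pull centroids off target. Such hits are best counted by giving an equal fraction to every pixel they cover. Your acquisition was at 300 kV, however, where they typically make up less than a tenth of the total and special handling gains little. An occasional elongated hit is normal, so follow the standard procedure.

1. Subtract the dark reference, apply the gain reference and mask defective pixels.
2. Set a threshold high enough above the read noise that dark frames yield very few false hits.
3. Group connected pixels above the threshold into events, and confirm that neighbouring events rarely touch.
4. Find each event's position from x = Σ(I × pixel x)/ΣI and y = Σ(I × pixel y)/ΣI, where I is the corrected intensity.
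5. Add exactly one count there, however bright the event was. Use a finer output grid if you want to preserve sub-pixel positions. Avoid smearing all events across their footprints, which performs worse than centroids at this voltage.
6. Sum consecutive frames into fractions of about one electron per square ångström, and note the output pixel size.
7. Run motion correction with dose weighting, estimate the contrast transfer function, and pick and classify the particles.
8. Refine two independent half-sets, and report the resolution at which their Fourier shell correlation falls to 0.143.

Try a handful of movies first to confirm that the gain reference is correctly oriented and the summed images show no fixed pattern. Then convert the whole dataset with the same settings.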